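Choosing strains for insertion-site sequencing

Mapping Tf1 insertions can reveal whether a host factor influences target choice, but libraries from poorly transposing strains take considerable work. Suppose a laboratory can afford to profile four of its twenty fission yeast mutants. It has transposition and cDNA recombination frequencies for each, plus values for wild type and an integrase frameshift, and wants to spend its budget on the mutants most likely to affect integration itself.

A useful shortlist starts from what a pure integration block would look like. Such a cell still contains integrase, which aids recombination even when catalysis fails. It should recombine at around two-thirds of the wild-type rate. A frameshift removes the protein and yields about a third less than that. Selecting the closest matches to the frameshift can therefore spend the budget on strains with earlier defects.

Establish the reference with several active-site substitutions that eliminate integration but leave integrase abundance intact. The customary value rests on few alleles, so measure them beside the candidates, counting recombinants per viable cell in liquid culture with one reporter. Divide each candidate's frequency by their mean, and retain those no more than slightly below one, as judged from allele and replicate variation.

Drop any strain whose Gag or integrase is halved or worse, and check mature cDNA by blotting. Among the remainder, favor clear transposition defects that still leave enough insertions to map. These strains justify sequencing, although their direct involvement in integration remains to be shown.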